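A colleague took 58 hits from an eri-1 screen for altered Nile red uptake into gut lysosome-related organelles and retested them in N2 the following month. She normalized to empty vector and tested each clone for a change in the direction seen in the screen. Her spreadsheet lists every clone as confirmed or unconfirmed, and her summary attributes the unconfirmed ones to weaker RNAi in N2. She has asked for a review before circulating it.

The unconfirmed column needs reopening. Her test gives the same verdict to a clone that does nothing and one that strongly does the opposite. Weakening will explain many entries, but a few hits may truly reverse, since eri-1 changes which tissues respond as well as how completely a gene is silenced.

She should plot log2(knockdown/same-strain empty vector) for N2 against eri-1, with zero axes and the identity line. Because her runs were a month apart, she should then retest both strains together at matched stages, using two-sided tests and pgp-2 and glo-3 as low-signal controls. Clones with confidence intervals on opposite sides of zero belong in their own reversed category, subject to independent confirmation and an image check for arrest, small size or gut damage.

Neither explanation for reversal is proven, so she should test them. If diluting a clone with empty-vector bacteria makes eri-1 respond in the N2 direction, depth is probably responsible. Failing that, she should compare gut-restricted and neuronal RNAi. Regulatory labels should await a mutant or tissue-specific rescue.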